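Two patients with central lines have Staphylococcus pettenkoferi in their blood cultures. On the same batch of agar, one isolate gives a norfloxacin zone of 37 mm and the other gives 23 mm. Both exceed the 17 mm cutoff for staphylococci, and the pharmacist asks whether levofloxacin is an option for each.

A zone ends where the diffusing drug becomes too dilute to stop growth, so resistance moves its edge inward:

observed zone = usual species zone − loss from resistance.

This species starts near 36 mm, so failing requires a loss exceeding 36 − 17 = 19 mm. Levofloxacin resistance may cost only a dozen or so millimetres and therefore go undetected.

Calculate the shortfall as well. The first isolate has none, whereas the second is 13 mm short and needs a levofloxacin MIC before reporting. Roughly 30 mm is an unvalidated working trigger, and bloodstream infection can justify testing both.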